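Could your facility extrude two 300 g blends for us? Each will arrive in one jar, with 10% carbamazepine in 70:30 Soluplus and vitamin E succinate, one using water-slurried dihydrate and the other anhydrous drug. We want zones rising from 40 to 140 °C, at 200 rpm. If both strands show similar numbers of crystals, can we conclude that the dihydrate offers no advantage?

Your ingredients share one temperature ramp, although they become ready at different points along it. Whenever a fleeting state expires before its partner can use it, different starting materials can give the same product.

The dihydrate loses water at 40–80 °C, probably becoming disordered, and recrystallizes at about 85–90 °C, while the polymer is still stiff. Both runs would probably be dissolving anhydrous crystals, so a tie could make you discard a useful starting material.

Please send drug and carrier separately, so that the hydrate dehydrates inside a ready melt. We will melt the carrier at 140 °C, cool it to about 60 °C, and add drug from a second feeder just before a 90° kneading block. We will treat the anhydrous drug identically and compare the strands under polarized light.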